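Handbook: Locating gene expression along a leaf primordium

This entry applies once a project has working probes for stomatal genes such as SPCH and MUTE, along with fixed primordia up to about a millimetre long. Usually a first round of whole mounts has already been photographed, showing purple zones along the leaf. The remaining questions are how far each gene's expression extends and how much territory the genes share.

Take boundaries from tyramide-amplified fluorescence, even for genes probed singly. NBT/BCIP may leave lone SPCH cells beyond the basal zone invisible, understating both extent and overlap.

1. Hybridize DIG probes to separate samples to compare regions. To show that one cell expresses both genes, combine DIG and FITC probes. Give the harder target DIG, since FITC probes can fail where DIG works.
2. After stringency washes, treat with hydrogen peroxide and block, because endogenous peroxidase and nonspecific binding create background.
3. Apply mouse anti-DIG and then peroxidase-conjugated goat anti-mouse, washing after each to remove unbound antibody.
4. Develop with Alexa Fluor 488 tyramide. This amplification is the key to seeing isolated cells. Starting from the kit's conditions, titrate antibodies and time to keep sense controls blank.
5. For a second probe, inactivate the first peroxidase, then use rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide. Include a control lacking the anti-rabbit conjugate, because surviving enzyme mimics co-expression. Swap labels before accepting a negative.
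6. Soak for two days in 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, w/v) to clear tissue and outline cells.
7. Mount in ClearSee and acquire confocal stacks all the way to the tip, with sequential channels to limit bleed-through.
8. Score granular clusters within cell outlines, using orthogonal views to confirm that they are epidermal. Examine at least a dozen primordia, as each may hold only a handful of double-positive cells.
9. To compare stages, plot distance from the base divided by primordium length against primordium length. Across species, divide the latter axis by mature leaf length. Reanalyse without any nondividing petiole.

Colour staining remains suitable for surveys and sometimes gives the same boundary. Evidence for missed domains is sparse and qualitative, so no correction factor exists. Check each gene in your own material.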